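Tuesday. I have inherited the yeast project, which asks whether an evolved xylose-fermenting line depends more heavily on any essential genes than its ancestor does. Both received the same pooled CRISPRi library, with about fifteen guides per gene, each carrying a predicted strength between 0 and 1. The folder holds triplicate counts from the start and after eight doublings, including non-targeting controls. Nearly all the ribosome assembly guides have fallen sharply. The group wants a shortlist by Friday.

These counts arise because repression slows a cell and its guide loses share in the pool. Once growth has stopped, further repression cannot deplete that guide any faster. My ribosome assembly genes may reach that point with very little knockdown. If the evolved line needs them even more, only the feeblest guides will show it, and the area between the two curves will stay tiny.

So I need two readouts. I'll convert counts to log2 fold changes against controls and fit a sigmoid per gene and line. The value at zero must float, since a guide predicted to do nothing can still repress. Then I'll take evolved minus ancestor, once as a mean across strengths and once at strength zero. Resampling matched guides and replicates will give me 95% intervals.

Friday's list will be the union of genes with either interval clear of zero, labeled by direction and score. Demanding both would discard the very genes I am trying to recover.

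One mispredicted guide could shift an intercept, so I'll look for agreement among several well-counted weak guides. Where even those bottom out in both lines, I'll write "unresolved."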